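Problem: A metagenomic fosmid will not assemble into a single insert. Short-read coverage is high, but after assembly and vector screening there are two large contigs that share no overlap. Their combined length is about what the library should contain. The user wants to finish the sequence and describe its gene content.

Possible causes: A repeat or poorly covered stretch may have broken one insert. Alternatively, the circle may run vector, first insert, vector, second insert. The assembler collapses the identical backbones, and screening discards the evidence. Simply scaffolding the contigs could therefore fuse DNA from different organisms.

The total length does not decide the matter. Lambda packaging admits about 38 to 52 kb, so 32 kb of insert fits with either one or two 8 kb backbones.

Procedure:

1. Restreak the clone and work from a single colony, since two mixed clones can mimic a double construct.
2. In reads that still contain vector, count the contig ends that adjoin it. Two suggest a broken insert, and four suggest separate inserts.
3. Calculate median vector depth divided by median insert depth. A value near one suggests one backbone, and a value near two suggests two. Coverage bias can distort it, and it is invalid for unbarcoded pools.
4. Obtain long reads and assemble the entire circle without removing vector. This is the decisive step. Each backbone must be spanned by reads anchored in unique sequence at both ends.
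5. Digest with an enzyme that has one site per backbone and none elsewhere. An ordinary fosmid gives one fragment and a double construct gives two. Check that the sizes sum to the assembly length.

Steps 2 and 3 rest on geometry and have not been validated, so check them against steps 4 and 5. The frequency of double constructs is not established.

Resolution: If reads or a sequenced PCR product connect the contigs without vector, finish them as one insert. If backbones separate them, annotate and classify each independently, flag edge genes as possibly truncated, and assign any phenotype by subcloning or expression. Gene order inside each contig remains usable. While the structure is open, report two contigs of unknown linkage that may be one interrupted insert or independently cloned fragments.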